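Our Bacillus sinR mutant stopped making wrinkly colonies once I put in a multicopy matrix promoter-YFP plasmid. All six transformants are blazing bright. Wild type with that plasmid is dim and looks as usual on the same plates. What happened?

Most likely the reporter is overloading the cells. Without SinR, the matrix promoter is fully on in nearly every cell, on every plasmid copy, and making that much YFP can compromise growth and matrix production. Wild type keeps the promoter mostly repressed, so it stays dim and pays little cost.

I'd consider three causes, in this order:

1. YFP production is a burden. Slower growth than the mutant carrying empty vector would support this, and lowering the copy number or weakening the ribosome binding site should help.
2. The extra promoter copies are soaking up an activator. RemA is the obvious candidate, since the native eps and tapA operons need it even without SinR. In this case the promoter alone will flatten colonies, and you need fewer copies, because weaker translation won't help.
3. The strain has picked up a suppressor. Smooth variants of sinR mutants are easily enriched when you pipette around clumps, and an eps mutation would leave the reporter bright. Six independent events are unlikely, but the culture you transformed could already have carried one. The fix is to restart from a verified wrinkly colony.

The quickest check is to cure two or three transformants by passaging without antibiotic, then spot nonfluorescent, antibiotic-sensitive isolates beside the original mutant on your usual biofilm medium for three days at 30 °C. If wrinkles return, the plasmid or its selection was responsible. If they stay smooth, suspect a suppressor. To separate the first two causes, compare empty vector with a promoter-only plasmid in the mutant. If even empty vector flattens it, blame the backbone or antibiotic.

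Whatever the result, I'd start rebuilding now with a single-copy reporter at amyE or sacA, which is normally plenty bright for matrix promoters. Integrate it into wild type first, then bring in the sinR deletion last, by SPP1 transduction if needed, so suppressors have little time to accumulate. Freeze several wrinkly isolates straight away. Score morphology in the reporter-free strains, and trust YFP readings only from isolates whose colonies still match them, since the smooth transformants no longer represent your mutant.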